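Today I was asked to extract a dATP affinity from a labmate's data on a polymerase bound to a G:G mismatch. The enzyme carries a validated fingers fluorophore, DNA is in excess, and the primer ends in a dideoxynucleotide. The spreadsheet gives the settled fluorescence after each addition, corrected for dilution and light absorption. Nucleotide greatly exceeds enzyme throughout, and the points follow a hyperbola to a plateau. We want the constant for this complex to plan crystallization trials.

I would distrust a midpoint drawn from incorporation rates, since a second nucleotide might accelerate chemistry and push it above the net Kd. But this primer cannot be extended, and these readings reflect binding at equilibrium. There is no chemistry to accelerate, so the ordinary fit is right.

I will fit F = F0 + ΔF[dATP]/(Kd + [dATP]), look over the residuals, and report the net Kd with its uncertainty for the dideoxy complex. That is the complex we intend to crystallize, so I need no further experiments.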